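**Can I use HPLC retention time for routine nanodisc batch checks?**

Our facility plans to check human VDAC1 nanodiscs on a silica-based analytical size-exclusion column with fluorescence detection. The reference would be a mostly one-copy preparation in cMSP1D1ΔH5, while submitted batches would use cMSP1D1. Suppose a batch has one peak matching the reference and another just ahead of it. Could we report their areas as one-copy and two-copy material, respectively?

Matching retention times to a known standard is what nearly everyone would try, but it could make your report exactly backward. The column responds to the whole particle, and your reference has a different scaffold from your samples.

On Superdex 200 in 100 mM NaCl, refolded human VDAC1 assembled with cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80 gives one-copy discs followed by two-copy discs. It is the two-copy peak that roughly lines up with mostly one-copy cMSP1D1ΔH5 discs. The order on your silica column is not established, so begin by identifying its peaks directly.

1. Fix the assembly recipe, buffer and column that the service will use.
2. Run a representative cMSP1D1 batch and collect each disc peak into its own tube, avoiding the overlap. Repeat injections if you need more material.
3. Remove empty discs, for instance through an affinity tag present only on VDAC1. Otherwise, their scaffold will lower your estimate.
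4. Run each pool on SDS-PAGE with dilution series of known amounts of VDAC1 and scaffold. Convert band intensities to moles using each protein's own curve.
5. Calculate mean copies per disc as 2 × VDAC1 moles / scaffold moles, since each disc has two scaffolds. Molar ratios near 0.5 and 1 suggest one and two copies. A later peak with about twice the earlier peak's ratio points to reversed order.
6. Confirm these provisional averages by single-particle cryo-EM of both pools. At roughly 7 Å, you can see whether a disc contains one barrel or two.

Repeat the assignment for any new scaffold, lipid mixture, assembly ratio or running condition. For routine batches, replace the cMSP1D1ΔH5 reference with your counted cMSP1D1 pools, and report peak areas under those verified identities.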